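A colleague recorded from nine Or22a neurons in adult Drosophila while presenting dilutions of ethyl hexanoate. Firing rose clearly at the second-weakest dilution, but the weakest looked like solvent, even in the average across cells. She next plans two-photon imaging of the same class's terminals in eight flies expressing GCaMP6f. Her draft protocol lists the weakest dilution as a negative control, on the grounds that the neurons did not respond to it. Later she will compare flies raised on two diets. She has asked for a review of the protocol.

The weakest dilution should become a test stimulus, with solvent as the negative control, because it may well produce a terminal signal. An extra spike or so per neuron disappears in spontaneous firing, but a glomerulus collects that increment from dozens of axons on every puff. If thirty axons contribute per fly, eight flies sample 240 neurons against her nine. That offers up to about five times the signal-to-noise ratio, which can outweigh the indicator's limitations.

She should revise the protocol as follows.

1. Read the electrode result as an upper bound. Choose a plausible rate increase, Δr, from its confidence interval and the trend of the dose-response curve.
2. Calculate σ, the standard deviation of firing rate across trials. For Poisson firing at baseline rate r in a window T, this is √(r/T).
3. Estimate d′ = Δr√N/σ for N imaged axons. Assuming a 2 Hz increase, an 8 Hz baseline and a 0.5 second window, one neuron gives 0.5 and thirty give about 2.7. Correlated firing and optical noise will reduce that figure.
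4. Predict a small, detectable response, since many axons converge and the next dilution clearly drives spikes.
5. Measure ΔF/F in one region covering the labeled terminals, and average repeated puffs within each fly.
6. Require the signal to exceed solvent and rise with concentration. Confirm it in projection neurons if possible.

Direct evidence for this advantage is confined to one odor-receptor pair, and pooling is its likely but untested explanation. She should therefore bracket the threshold with her own olfactometer.

For the diet comparison, she needs spike dose-response curves in both groups. Terminal calcium does not always track firing, so neither altered nor unaltered fluorescence settles whether receptor sensitivity changed. If the measurements disagree, she should first consider presynaptic inhibition, synapse number and terminal calcium regulation.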